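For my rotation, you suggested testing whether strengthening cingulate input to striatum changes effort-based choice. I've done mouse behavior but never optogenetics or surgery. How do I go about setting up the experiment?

Start with a pilot of about four mice to confirm targeting, and arrange surgical training and animal protocol coverage this week. Terminal expression takes four to six weeks, so ask an experienced surgeon to do the first cohort with you while you practice dye injections on cadavers.

I would inject about 300 nl per side of AAV5-CaMKII-ChR2-eYFP into anterior cingulate cortex at 50 to 100 nl per minute, waiting ten minutes before withdrawing. Starting coordinates are 1.0 mm anterior to bregma, 0.3 mm lateral and 1.7 mm below the skull. In the same surgery, implant 200 micron fibers over dorsomedial striatum, about 0.7 mm anterior, 1.3 mm lateral and 2.5 mm deep. Check these against the atlas, and dry and score the skull before cementing so the caps stay on. For the main cohort, plan on 10 to 12 opsin mice and as many eYFP controls.

While the virus expresses, train mice at 85 to 90% of free-feeding weight to choose between lever pressing for preferred pellets and eating free chow. Pick a ratio that leaves room for change in both directions, and habituate them to patch cords early. A barrier T-maze also works if you lack operant boxes.

Begin with 470 nm light at about 5 mW, measured at the fiber tip before implantation, in 5 ms pulses at 10 to 20 Hz for a second or two at trial onset. Counterbalance light and no-light sessions, score blind, and check locomotion, free pellet preference and self-stimulation, since each could explain an apparent effort effect.

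This tests driving the pathway acutely, which is a realistic rotation goal. Lasting strengthening needs an induction protocol, and slice recipes such as theta bursts potentiate in some awake preparations but do essentially nothing in others. Before building a behavioral study on one, pair up with an electrophysiologist to screen a few patterns in awake pilot mice. Record striatal responses for 30 minutes before induction and at least as long as your task afterward, and use a pattern only if responses grow relative to test-pulse-only controls. Finish with histology on every mouse, using exclusion criteria set beforehand.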